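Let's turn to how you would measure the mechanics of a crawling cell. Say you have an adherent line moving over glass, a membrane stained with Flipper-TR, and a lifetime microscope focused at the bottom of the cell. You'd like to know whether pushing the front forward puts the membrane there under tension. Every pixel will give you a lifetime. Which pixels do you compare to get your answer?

You'll be tempted by edge versus centre. But the outermost micron or two reads high even where U2OS and RPE1 cells are pulling back, probably because your slice catches longer-lifetime membrane curving upward. So a peak isn't enough.

Follow the lifetime inward for at least ten microns, skip the first two, and fit a line. You're looking for a steady decline. Do the same at retracting edges, and in cells still spread after half an hour in one micromolar latrunculin A. The slope to pursue is the one that marks protrusions and goes away when actin stops.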